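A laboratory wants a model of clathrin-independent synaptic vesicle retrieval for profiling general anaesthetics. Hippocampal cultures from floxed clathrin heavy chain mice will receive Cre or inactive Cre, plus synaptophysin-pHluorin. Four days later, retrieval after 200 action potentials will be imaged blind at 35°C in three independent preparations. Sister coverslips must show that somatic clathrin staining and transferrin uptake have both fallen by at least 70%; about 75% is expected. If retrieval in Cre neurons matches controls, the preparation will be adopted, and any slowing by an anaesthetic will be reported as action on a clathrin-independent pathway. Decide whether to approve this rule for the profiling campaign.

A 75% fall in somatic clathrin leaves about a quarter of the protein, and the measurement is made far from the boutons where retrieval occurs. Cre stops new production but does not remove existing heavy chain, which is long-lived and reaches terminals by slow transport. After only four days, the presynaptic pool may be considerably less depleted than the soma.

Matching retrieval in Cre and control neurons would be expected if the process needed no clathrin. It would also be expected if the remaining clathrin were sufficient. Terminals concentrate the protein and reuse it after each round of uncoating, so a substantial loss need not slow the response to a single train, although laboratories report mixed results on whether residual clathrin sustains retrieval in this way. Reduced transferrin uptake establishes that receptor endocytosis in the soma and dendrites is impaired, but that process may have a different reserve. Both qualifying measurements could therefore pass while synaptic retrieval remained clathrin-dependent.

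The opposite outcome would be less damaging. Slower retrieval could reflect a need for clathrin, impaired reacidification or declining cell health, but in each case the preparation would be rejected. Inactive Cre controls for delivery, blinding limits scoring bias, and three preparations guard against a peculiar culture. Imaging at 35°C avoids the shift in mechanism that cooling can cause. None of these features addresses residual protein, which would mislead equally in every replicate.

Clathrin-independent retrieval is plausible at this temperature, but the proposed match cannot establish it. An anaesthetic that inhibited the remaining clathrin machinery would receive exactly the wrong label, and a depleted reserve might even exaggerate its effect. That error could run through the entire campaign.

The rule should not be approved as written. First extend the interval after Cre until clathrin staining in reporter-positive boutons approaches background, and repeat the retrieval comparison at that point in age-matched cultures. If healthy neurons still retrieve normally, adopt that later preparation. If retrieval slows, or the neurons deteriorate before their terminals are depleted, do not adopt it as a clathrin-independent model, and describe any anaesthetic effects only as changes in retrieval under partial clathrin depletion.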